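When E. coli twin-arginine (Tat) transport is reconstituted from octyl glucoside, proteoliposomes containing TatABC, phospholipids and F0F1-ATPase are essentially inactive. This holds for purified subunits and even extracts of active membranes, so the usual recipe costs you a preparation and makes good protein look defective.

These vesicles lack enough of the glycolipid MPIase. Adding it restores transport to roughly the low level of inverted membrane vesicles. Its hydrophilic glycan may explain why extracts fail to supply it. It possibly acts by recruiting precursors, although it could instead improve vesicle sealing or the proton gradient.

Intact inverted vesicles from TatABC-overproducing cells with native cdsA carry their own MPIase and need no supplement. With other detergents, lipids or organisms, the requirement is not established. There, check the proton motive force with dyes such as ACMA for pH and oxonol for voltage. Fix poor energization first, and try MPIase if transport still fails.

One workable preparation starts with 13 mg of E. coli phospholipids solubilized in 5% octyl glucoside. Stir with 200 mg of Bio-Beads, then add 1 µM Bacillus PS3 F0F1, 100 µg each of TatB and TatC, and 100 or 1,000 µg of TatA. The larger amount helps slightly. Mix for at least three hours at 4°C, remove the beads and pellet the vesicles.

To deliver MPIase, one way is to mix these proteoliposomes 4:1 with liposomes carrying purified MPIase and diacylglycerol, enough to give 5% of each relative to final phospholipid. Freeze, thaw and sonicate three times, then extrude through 0.4 µm pores. Diacylglycerol alone does not restore transport, so use that fusion as a negative control.

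Incubate with labeled SufI precursor, 1 mM ATP, 1 mM MgSO4 and an ATP-regenerating system for 45 minutes at 37°C, or translate the labeled substrate with the vesicles present. Then digest with 0.5 mg/mL proteinase K for 20 minutes at 25°C. Include twin-lysine signal, protonophore and no-TatABC controls, plus a digestion with detergent. Count all protected substrate, including precursor. In extract-derived proteoliposomes, transported SufI keeps its signal peptide, so scoring only the mature band, which works in intact cells, gives a false negative.

For this E. coli reconstitution, obtain purified MPIase before you start, and add it to your proteoliposomes even when they come from active membranes.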